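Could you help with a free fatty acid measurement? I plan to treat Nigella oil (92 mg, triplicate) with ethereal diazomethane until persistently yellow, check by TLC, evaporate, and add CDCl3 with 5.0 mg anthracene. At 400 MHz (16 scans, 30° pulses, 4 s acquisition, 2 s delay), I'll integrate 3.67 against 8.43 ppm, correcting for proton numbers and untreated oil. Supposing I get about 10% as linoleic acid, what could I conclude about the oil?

You could conclude that the oil contains about 10% free fatty acids by weight, expressed as linoleic acid. That corresponds to an acid value near 20 mg KOH/g and indicates substantial hydrolysis, as can follow lipase action in stored or crushed seed. It doesn't tell you how oxidised the oil is.

Diazomethane methylates free acids rapidly and essentially completely while leaving triglycerides intact, and the untreated oil corrects for existing signal at 3.67 ppm. You would have roughly 33 µmol of ester against 28 µmol of anthracene, giving strong, comparable signals, and C16 and C18 esters won't be lost on ordinary solvent evaporation.

I did wonder whether anthracene's slower relaxation would shrink the reference integral and inflate your figure. However, your pulses are only 30° and come 6 s apart. Taking rough T1 values of 4 s for anthracene and 2 s for the methoxy protons, the signals reach about 96% and 99% of full intensity. That would turn a true 10.0% into about 10.3%, which leaves the conclusion unchanged.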